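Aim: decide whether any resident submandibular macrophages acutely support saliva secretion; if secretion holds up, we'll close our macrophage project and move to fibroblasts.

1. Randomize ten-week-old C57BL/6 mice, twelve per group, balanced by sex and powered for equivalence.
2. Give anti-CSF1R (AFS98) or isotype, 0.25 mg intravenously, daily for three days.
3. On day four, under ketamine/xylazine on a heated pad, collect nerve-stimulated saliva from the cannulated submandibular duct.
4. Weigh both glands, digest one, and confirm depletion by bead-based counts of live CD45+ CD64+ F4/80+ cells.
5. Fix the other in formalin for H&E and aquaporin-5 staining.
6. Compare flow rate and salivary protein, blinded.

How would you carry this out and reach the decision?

Since an unchanged flow rate would end the project, I need to know whether secretion could hold up even if some macrophages matter. Anesthesia and body temperature affect salivation, but both groups share them, and direct nerve stimulation bypasses much of the central depression. Cannulation excludes other glands. Dying macrophages might disturb secretion only in the treated group, though that mainly complicates a fall in flow, and the histology should reveal substantial injury.

The harder question is whether the cells removed represent all resident macrophages. AFS98 depletes cells that need CSF1R signaling, and three days favors those that need it most, though labs differ on whether brief treatment spares any subset in this gland. A population sustained by another factor, such as GM-CSF, could remain beside the acini and ducts, supporting secretion equally in both groups. Powering for equivalence cannot help if the relevant cells were never removed.

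Would the depletion check reveal this? Beads give sound absolute counts, but the gate pools subsets. As a rough illustration, a 90% overall loss could leave a subset making up 5% of the original pool untouched. Macrophages with low CD64 or F4/80 might not be counted at all. I can't tell whether such survivors support secretion, but a claim about any resident macrophage has to cover them.

I would run the experiment with one change, counting depletion by subset. I would start from all live CD45+ cells and add CD11b, CD11c, MHCII, CX3CR1 and CD206, keeping the CD64-low and F4/80-low cells while separating out monocytes, granulocytes and dendritic cells. As a precaution, I would close the project only if secretion is equivalent and every subset is substantially depleted, removing any spared population by a CSF1R-independent method before deciding. I am fairly confident that preserved secretion under the current plan would argue only against an acute need for AFS98-sensitive macrophages, so closing on that alone risks abandoning a real effect.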